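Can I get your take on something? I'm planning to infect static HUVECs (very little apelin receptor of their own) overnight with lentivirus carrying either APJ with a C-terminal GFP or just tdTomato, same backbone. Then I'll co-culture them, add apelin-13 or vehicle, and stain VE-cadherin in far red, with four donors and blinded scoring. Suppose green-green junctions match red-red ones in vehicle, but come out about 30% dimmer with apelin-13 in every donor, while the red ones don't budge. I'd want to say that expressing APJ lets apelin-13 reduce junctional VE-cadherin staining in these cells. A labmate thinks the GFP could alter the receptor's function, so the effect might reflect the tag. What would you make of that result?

Fluorescent receptor fusions were largely worked out in easily transfected cell lines, and their use assumes that the fusion folds, reaches the surface and still couples to its signalling partners. A C-terminal GFP leaves APJ's extracellular binding pocket untouched, but sits beside the tail that governs phosphorylation, arrestin binding and recycling. It could therefore alter the strength or duration of signalling in HUVECs.

To overturn the proposed claim, however, the tag would have to create a response that untagged APJ could not produce. Green and red junctions match in vehicle, which argues against the fusion disturbing VE-cadherin by itself. The dimming requires apelin-13, and GFP has no means of sensing that peptide except through the receptor. Tags commonly weaken or prolong a receptor's normal signals, but much less often confer a new output. The size of the effect might differ with untagged APJ, whereas its existence is unlikely to depend on GFP.

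Comparing junctional fluorescence also assumes a confluent monolayer and a stain that reads independently of the cell labels. HUVECs form continuous VE-cadherin junctions, and GFP contributes essentially nothing to a far-red channel. Any tdTomato bleed-through should be the same with and without peptide, so it could not produce selective dimming of green junctions. The red cells share the medium, staining and viral backbone, and their lack of response argues against a general effect of apelin-13 on the culture.

The result would support the statement as worded: expressing APJ lets apelin-13 reduce junctional VE-cadherin staining in these cells. The report should identify the construct as APJ-GFP and attach the 30% figure to that construct and expression level. An untagged receptor would be useful for later claims about native kinetics or trafficking, but is not needed for this conclusion.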